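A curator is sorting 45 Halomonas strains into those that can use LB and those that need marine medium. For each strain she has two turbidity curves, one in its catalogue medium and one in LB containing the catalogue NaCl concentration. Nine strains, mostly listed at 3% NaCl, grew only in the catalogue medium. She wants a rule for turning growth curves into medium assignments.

Suppose a viable strain grows in base medium m when its nutritional needs are met and the NaCl concentration s lies within a window:

L(m) ≤ s ≤ U(m).

Growth at the catalogue value shows that L(marine) ≤ 3%. It does not fix L(LB), which is often higher. The other salts in marine medium may contribute to this difference, although the mechanism is unknown.

A flat LB curve can therefore arise from a missing nutrient or simply from L(LB) > 3%. Assigning every flat curve to nutrition overcounts demanding strains.

To separate the explanations, change only s. If growth appears and persists on subculture, LB's nutrients were sufficient. A good first choice is 80 g total NaCl with 10 g tryptone and 5 g yeast extract per litre, which should recover around three quarters of low-salt failures. Because U(LB) can lie below 8%, use 2% as the fallback. Intermediate levels might also work but need checking.

The rule follows: assign LB, with its NaCl level, wherever growth is confirmed. Retain marine medium when catalogue, 2% and 8% NaCl all fail after 14 days despite a growing control. Name a nutrient requirement only when adding that nutrient restores growth.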